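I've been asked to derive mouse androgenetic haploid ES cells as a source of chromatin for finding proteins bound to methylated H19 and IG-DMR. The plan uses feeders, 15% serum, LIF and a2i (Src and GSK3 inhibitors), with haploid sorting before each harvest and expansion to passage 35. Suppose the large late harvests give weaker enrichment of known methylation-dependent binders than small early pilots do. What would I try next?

The obvious worry is diploidisation, but sorting before every harvest takes care of that.

What catches my attention is that one recipe serves both to establish the cells and to multiply them for months. A medium can be good at the first job while slowly letting an inherited mark slip, and an early pilot won't reveal it.

Here the mark is the very thing my proteins bind. In serum plus a2i, both regions gradually lose methylation, probably owing to the serum. I would be collecting more cells with fewer methylated targets, and might blame the pull-down or dismiss real binders.

So I'd compare early and late DNA by bisulfite sequencing at both regions and, if methylation has fallen, derive afresh. I'd keep feeders, 1.5 µM CGP77675, 3 µM CHIR99021 and 1,000 U/mL LIF from blastocyst plating onward. The outgrowths still need 15% serum, since those started without it fail to passage. After one or two passages I'd change permanently to serum-free N2B27 with the same inhibitors and LIF, and do all the bulk expansion there.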